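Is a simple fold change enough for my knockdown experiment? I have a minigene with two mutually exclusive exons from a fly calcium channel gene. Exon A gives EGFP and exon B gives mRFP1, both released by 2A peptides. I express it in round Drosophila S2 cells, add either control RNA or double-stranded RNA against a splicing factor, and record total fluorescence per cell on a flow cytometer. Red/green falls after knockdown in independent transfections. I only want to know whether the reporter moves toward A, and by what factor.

Each event in your file arises as an entire cell crosses the lasers, so its two signals sum the fluorophores that the cell has accumulated from the two splice products. Their ratio is the reporter's B:A ratio multiplied by a detection factor.

Such ratios need extra care when different parts of a neuron are sampled. In larval fly motor neurons, terminals can favor the dominant exon more than somata, so a difference in location can pass for a difference in splicing. There one matches compartments and swaps the colors to see whether the shift follows the exon. Your cells have no axon terminals and are measured whole, so that problem is absent. An ordinary fold change is appropriate.

1. Run control and knockdown samples at the same time after transfection, with identical detector settings.
2. Gate live single cells. Use untransfected cells to establish autofluorescence and single-color controls to set compensation.
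3. Select expressing cells by the same rule in every sample, accepting either color and excluding saturated events.
4. Subtract background, calculate red/green per cell, and take the median for each sample. Make sure that the weaker channel is measurably above background.
5. For each independent experiment, calculate log2(knockdown median/control median). Report the mean and its confidence interval, and test against zero with a two-sided test. Transfections are your replicates.
6. Verify that the splicing factor was depleted, as you would for any knockdown.

With the same construct and settings on both sides, a constant detection factor cancels, so this relative comparison needs no molar calibration. A consistently negative value means that reporter output moved toward A, and raising 2 to the mean gives the fold change. If you later want the native gene's inclusion percentage, measure its RNA directly.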